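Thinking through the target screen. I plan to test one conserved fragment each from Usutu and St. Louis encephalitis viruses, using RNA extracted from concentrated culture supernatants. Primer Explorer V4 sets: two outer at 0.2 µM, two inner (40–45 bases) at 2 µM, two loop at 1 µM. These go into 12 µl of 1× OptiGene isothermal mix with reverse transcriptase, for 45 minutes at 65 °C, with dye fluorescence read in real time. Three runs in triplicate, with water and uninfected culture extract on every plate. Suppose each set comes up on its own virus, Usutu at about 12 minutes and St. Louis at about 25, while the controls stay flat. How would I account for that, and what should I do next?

In RT-LAMP, reverse transcriptase copies the RNA, and a strand-displacing polymerase builds looped products that prime further synthesis. The dye reports any double-stranded DNA, so long, concentrated primers amplifying one another could also give a signal. However, the water and uninfected extract contain the same primers for the same 45 minutes. Dimers would appear there too, and flat controls across three runs make them a very unlikely explanation for rises at 12 and 25 minutes.

I would conclude that each set amplifies its viral target. The faster Usutu signal could reflect more input RNA, more efficient primers or a more accessible fragment. Since the extracts are not matched for copy number, the times do not yet rank the assays.

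Next I would quantify both RNAs and run replicate tenfold dilutions to compare speed and detection limits. I would then test each set against the other virus and relatives such as West Nile virus, followed by spiked samples. If St. Louis remains slow at equal input, I would try alternative primers.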